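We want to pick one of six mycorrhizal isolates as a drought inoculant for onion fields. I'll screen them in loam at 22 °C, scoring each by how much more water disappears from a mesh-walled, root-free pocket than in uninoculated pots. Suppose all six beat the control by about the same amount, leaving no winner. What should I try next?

It's tempting to add replicates until a ranking appears. But every candidate is being scored against a control that must work across a wall found only in my screen. If a test imposes its own bottleneck, quite different candidates can all succeed by removing it, and their scores mostly describe the test.

My pocket wall could be that bottleneck. As loam dries, even snugly packed mesh can act as a partial air gap, probably because the soil contracts. Hyphae apparently carry the connection across. I don't know that all six isolates can, but if so, a tie might mean that each restores ordinary soil flow. I'd be declaring six good inoculants without evidence that any adds water in an onion bed.

What I need next is a better zero for the scale. I'll dry saturated, fungus-free cores from the top, 5 cm tall and packed like the pots, with mesh across the middle of half of them. Twice-daily weights and tensiometers 1.25 cm above and below the middle will give me both baselines. From each pot's moisture outside the pocket, I'll predict the inside with and without mesh, allowing for distance and drying rate. Once the controls fit the mesh prediction, I'll rescore each isolate by its drying beyond the no-mesh prediction.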